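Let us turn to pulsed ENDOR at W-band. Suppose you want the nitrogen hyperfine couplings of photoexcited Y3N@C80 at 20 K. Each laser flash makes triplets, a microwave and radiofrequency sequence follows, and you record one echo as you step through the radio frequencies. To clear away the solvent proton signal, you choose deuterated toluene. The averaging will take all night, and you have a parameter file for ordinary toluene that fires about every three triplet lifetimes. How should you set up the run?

Every echo reports on all the triplets present, including any left from the previous flash. How many are left depends on the lifetime, and that may grow when you deuterate the glass, even around a molecule with no hydrogens. For this fullerene, the increase appears to be roughly a third. Load the old file, and your leftover fraction could go from one in twenty to one in ten, distorting the signal you spend all night collecting.

So leave the radiofrequency off at first. With the actual ENDOR sample in the resonator, step the delay between flash and echo sequence out to about five expected lifetimes. You will see a fast component, which is spin–lattice relaxation, and a much slower one, which is triplet decay. Fit the slow one to get τ. Now halve the laser rate and repeat, until both τ and the signal per shot stop changing.

Waiting five of those lifetimes leaves fewer than one triplet in a hundred. Set the flash interval to at least 5τ, and then start your ENDOR sweep.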